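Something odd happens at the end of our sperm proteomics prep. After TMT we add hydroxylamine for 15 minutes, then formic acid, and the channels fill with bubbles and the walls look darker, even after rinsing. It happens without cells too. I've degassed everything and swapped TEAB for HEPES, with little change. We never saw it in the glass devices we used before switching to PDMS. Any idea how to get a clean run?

Replace the hydroxylamine with Tris, and use fresh chips. Hydroxylamine followed by formic acid can produce bubbles and darken PDMS, possibly by decomposing and damaging the polymer, though the mechanism is uncertain. Air entering through PDMS is also possible, but explains lasting darkening less well.

Add 200 mM Tris, pH 8, to about 50 mM final and mix for a full hour, then add an equal volume of 10% formic acid. You can go back to TEAB. Tris consumes leftover TMT but won't reverse tagging on serine, threonine or tyrosine.

To check, fill fresh channels with buffer, hydroxylamine, formic acid, or each quencher followed by acid. The Tris channel should stay clear. If all bubble, check fittings and apply slight backpressure.

If you need hydroxylamine, move the quench and acidification off the chip. Collect each labeled sample separately in a low-bind tube, add hydroxylamine to 0.3% for 15 minutes, then acidify and pool. Your glass devices remain the fallback.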